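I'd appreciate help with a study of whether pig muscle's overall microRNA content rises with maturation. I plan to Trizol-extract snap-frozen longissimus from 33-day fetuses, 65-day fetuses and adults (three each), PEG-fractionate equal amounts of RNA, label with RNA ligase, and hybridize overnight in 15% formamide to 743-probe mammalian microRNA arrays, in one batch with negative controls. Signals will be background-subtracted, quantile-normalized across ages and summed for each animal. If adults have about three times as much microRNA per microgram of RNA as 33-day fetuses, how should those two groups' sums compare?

Let me follow a microRNA from the muscle to the final number. Snap-freezing stops its turnover, and Trizol denatures the nucleases around it as the tissue thaws. It then stays soluble while PEG precipitates larger RNAs, receives a label and spends the night finding its probe. Could it be lost or overlooked along the way? Ligase favours some sequences, and the microRNA mixture changes with age, so recovery and labelling could distort the ratio. But erasing a threefold difference would require adult molecules to be detected only a third as efficiently on average, which seems unlikely in one batch. With equal total RNA going into fractionation, I would expect brighter adult arrays, although saturation of abundant species such as miR-1 could compress the difference.

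So the molecule probably reaches the scanner still carrying the information you want. What happens to its signal next? Quantile normalization ranks the probes on each array and replaces each value with the average for that rank across arrays. Every animal ends up with the same set of 743 values, merely assigned to different probes. Adding those values gives the same total, however different the original brightness was. This is large enough to remove the whole effect, and background subtraction and negative controls cannot restore it.

The adult and 33-day sums should therefore be essentially identical, a ratio of about 1 rather than 3, with only small departures from ties or later probe filtering. That would say nothing about overall microRNA content. I would add fixed amounts of several synthetic small RNAs, with matching array probes, to each equal aliquot of total RNA before PEG fractionation. I would then scale to those spikes instead of quantile-normalizing, and sum background-subtracted signals within the linear range. Spike-calibrated RT-qPCR of the dominant microRNAs would check the size of the rise per microgram of RNA.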